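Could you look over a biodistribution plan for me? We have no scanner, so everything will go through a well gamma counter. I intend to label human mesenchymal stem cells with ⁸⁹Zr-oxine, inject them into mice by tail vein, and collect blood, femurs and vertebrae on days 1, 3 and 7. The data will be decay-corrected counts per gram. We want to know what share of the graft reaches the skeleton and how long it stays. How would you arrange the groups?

Give your main group deferoxamine, and keep an unchelated group for every collection day. A gamma counter, like PET, detects ⁸⁹Zr wherever it is. Metal escapes from the cells, circulates and deposits in bone, so your present design would exaggerate both homing and persistence.

First, culture labeled cells for seven days with and without deferoxamine, measuring viability and activity in cells and medium, since the effect of such long exposure is unsettled. If viability or retention drops, lower the exposure or confirm tissue cell numbers by human-specific qPCR.

Inject 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily until collection. Expect little benefit in the first four hours, but nearly all the false bone signal should be gone by day 3.

Include mice given free ⁸⁹Zr, with and without the drug, to test clearance, but do not subtract their residual counts as background. At necropsy, flush the marrow and count it separately from bone. Base your estimate on the chelated mice, and report homing where donor qPCR confirms it.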